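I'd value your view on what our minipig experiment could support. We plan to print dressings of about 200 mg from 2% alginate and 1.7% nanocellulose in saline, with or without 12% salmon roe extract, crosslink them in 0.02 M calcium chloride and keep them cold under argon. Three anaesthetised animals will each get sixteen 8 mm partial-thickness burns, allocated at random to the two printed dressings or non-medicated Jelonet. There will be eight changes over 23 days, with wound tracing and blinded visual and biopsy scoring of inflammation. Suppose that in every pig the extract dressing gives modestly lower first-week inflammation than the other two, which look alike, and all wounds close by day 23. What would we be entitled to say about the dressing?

The strength of this design is that every pig carries all three treatments, with about five wounds for each. Differences between animals in healing and immune response largely cancel, random allocation guards against favourable positions on the body, and blinding protects the scores. The plain printed dressing is the key comparison, since it shares the alginate, nanocellulose and calcium crosslinking. If it resembles Jelonet while the loaded version does better, the difference is reasonably attributed to adding the extract.

The point I'd weigh most is that 48 wounds come from only three animals. That would undermine the finding if one pig drove the difference, or if treatments were assigned to whole animals. Here, treatments are randomised to wounds and the same pattern appears in every pig, so the comparison holds. Analyse it with pig as a blocking factor and repeated scores linked to their wound, and show each animal's results. Three pigs give only a rough estimate of how large the effect would be in others, but they can support a modest, consistent difference in this model.

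Closure of every wound by day 23 shows that the extract did not prevent healing within that period. Small partial-thickness burns would be expected to close by then under any of these dressings, so a claim of faster healing would have to come from the earlier tracings.

You would be entitled to say that, in this three-animal minipig study, adding salmon roe extract to the printed dressing modestly reduced first-week inflammation in partial-thickness burns compared with both the plain dressing and Jelonet, with all wounds closed by day 23. That is sound preliminary evidence of an early, local anti-inflammatory effect and a good basis for a larger study.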